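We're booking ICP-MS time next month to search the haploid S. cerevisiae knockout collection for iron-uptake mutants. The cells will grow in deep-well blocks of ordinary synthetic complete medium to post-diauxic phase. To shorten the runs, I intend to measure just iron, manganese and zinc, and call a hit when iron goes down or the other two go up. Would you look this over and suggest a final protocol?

Looking for lost iron or compensating metals is the customary design, but it can miss even FET3 and FTR1 deletions. With sufficient nutrients, their only significant change may be increased molybdenum. Losing the copper importer CTR1 can double Mo while copper looks normal.

Add Mo above all, together with Cu, K, Mg, P and S. Keep iron, because impaired uptake does lower Fe or Cu in some settings. The Mo-only result is not widely established, so first run those three deletions and iron-limited wild type through your exact procedure, checking for a measurable rise.

Then aim for four cultures per knockout. Score biomass- and plate-normalized values as Z = (value − reference median) / robust standard deviation. Accept high Mo, low Fe or low Cu, beginning at 3.5 in the relevant direction and adjusting for control recovery and false discoveries.

Expect a few dozen Mo hits. Consider them possibly iron-deficient, directly or through copper shortage, with mitochondrial defects the main alternative. Chelator plates, iron-regulon measurements, metal rescue and growth on glycerol will help separate these.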